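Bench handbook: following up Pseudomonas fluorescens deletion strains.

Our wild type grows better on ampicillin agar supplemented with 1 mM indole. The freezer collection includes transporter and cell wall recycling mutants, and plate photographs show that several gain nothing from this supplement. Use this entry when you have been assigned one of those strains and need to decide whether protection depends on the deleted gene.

A mutant may respond to less or more indole than its parent. Repeating the 1 mM test cannot reveal this, even with adjusted ampicillin, so vary both compounds.

1. Find an ampicillin dose for each strain that sharply reduces growth without indole. Match the inhibition so that all strains have similar room to improve.

2. Pour 0, 0.1, 0.25, 0.5 and 1 mM indole plates with and without that dose, making ten per strain. This step matters most because it separates relocated protection from lost protection.

3. If the mutant stays unprotected, add 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses, since the first grid may miss the response.

4. Spot serial dilutions and enclose each indole level separately, because the vapour also protects. Always read at 24 hours, since cells can consume small doses within hours.

5. Count colonies, because broth MICs can miss protection visible on agar. Calculate P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)], where N is the viable count, a is ampicillin and i is indole. Enter empty spots as detection limits, and flag levels where indole alone impairs growth, since both limit interpretation.

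6. Regrow isolated or irregular survivors without either compound and retest them. Stably resistant cells can imitate protection, especially with little or no indole.

7. Compare complete curves. Repeatable protection anywhere rules out a strict requirement. A displaced peak suggests an altered effective dose, and a smaller peak suggests a contribution. Only a flat curve across tolerated levels, restored by complementation, supports a requirement within that range.

Evidence for these shifts is qualitative and mostly from P. aeruginosa with ampicillin, so measure their direction and size in our strains. Until then, record only that protection was not detected at 1 mM.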